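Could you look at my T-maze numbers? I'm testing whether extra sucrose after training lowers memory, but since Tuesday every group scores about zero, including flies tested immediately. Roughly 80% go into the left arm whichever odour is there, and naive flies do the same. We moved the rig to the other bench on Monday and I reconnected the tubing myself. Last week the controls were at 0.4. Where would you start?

I would start with the tubing, because unequal airflow is the likeliest cause, followed by light at the new bench. An 80% side bias in naive flies can swamp odour preference, and averaging the reciprocal groups then gives about zero.

Measure flow at each arm's inlet with the maze in the choice position. Both should match last week's setting. Look for a loose connector, kinked line, badly seated tube or odour bottle plumbed backwards. If the arms have separate lines, swap them and see whether the bias follows.

Next, run naive flies without odours in complete darkness. If that cures the bias, cover the maze during tests and mask nearby indicator lights. If it persists, try with the airflow off, where an even split points back to the plumbing. Then turn the rig through 180 degrees. A preference for the same side of the room suggests tilt, heat or a draught, so level and shield it. A preference for the same arm calls for cleaning it and checking the elevator alignment. Failing that, return to the old bench.

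Resume once naive flies split about evenly over several runs and immediate memory is near 0.4. Set aside everything since the move, as it says nothing about your sucrose effect, and label and photograph the working connections.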